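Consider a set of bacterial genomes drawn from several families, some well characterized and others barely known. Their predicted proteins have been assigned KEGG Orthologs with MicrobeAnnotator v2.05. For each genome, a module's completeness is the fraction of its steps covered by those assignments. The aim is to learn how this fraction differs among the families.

The customary calculation counts every reported KO, wrongly assuming that each passed a test. A hit with bit score S is normally tested against its profile's threshold T. Sparsely sampled profiles have no T, and this annotator then accepts any S. One false step adds 1/n to an n-step module, completing it when n = 1.

It follows that every KO without a numeric T in the release's metadata must be removed. To restore one, define T as the minimum score of the profile's own founding sequences. Otherwise, its modules remain unassessed. Every retained hit now satisfies S ≥ T.

Divergence creates the opposite error by pushing true homologs below established thresholds. Lowering T alone would admit ambiguous relatives, so agreement is also required. For each unannotated protein, form the set of KOs whose unfiltered hits satisfy S ≥ T/2 and E ≤ 1e-5, using only original thresholds. Assign a KO when that set has exactly one member.

Completeness then follows from each protein's accepted hit with minimum E. These constants are practical choices, supported only computationally and in bacteria, so verify pivotal calls against reference alignments.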